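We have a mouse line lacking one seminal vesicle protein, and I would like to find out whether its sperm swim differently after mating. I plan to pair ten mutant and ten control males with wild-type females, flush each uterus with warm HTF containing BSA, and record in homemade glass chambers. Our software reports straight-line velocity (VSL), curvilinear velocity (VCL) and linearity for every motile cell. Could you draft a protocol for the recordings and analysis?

Your first job is to establish a surface on which these sperm can swim freely. Around three in four fresh ejaculated mouse sperm bind to glass by the head, and BSA does not prevent it. The software may still call them motile. If a fraction f is bound throughout tracking, mean VSL falls to about (1 − f) times its free value. Your mutation could change f and so mimic a swimming phenotype. Simply deleting bound cells would leave a minority that may not represent the ejaculate.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water. Drain them and let them dry to a thin film.
2. Build chambers with the films facing inward and spacers of about 100 µm. Rehydrate with 37°C medium, then drain the excess.
3. Load portions of one fresh uterine flush into coated and uncoated chambers, and do this for each genotype. This check matters most, because agarose is only a starting point borrowed from general practice. Do not substitute epididymal sperm, which would pass on either surface.
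4. Watch the videos and classify motile cells as free, intermittently attached or continuously attached. Look for a stationary head with an active tail.
5. Accept the coating when attachment is around 10% or lower and flagellar activity is preserved. Otherwise, inspect the film for gaps or try poly-HEMA. A BSA precoat cannot be assumed to work.
6. Record every experimental sample at the same short delay after mating and collection. Do not wait for release, since many cells remain stuck after hours in capacitating medium and those that escape tend to be hyperactivated.
7. Compute VSL and linearity (VSL/VCL) from tracks with no attachment, and report each male's attached fraction. If that fraction differs by genotype, repeat the comparison with attached tracks included and say whether the conclusion holds.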